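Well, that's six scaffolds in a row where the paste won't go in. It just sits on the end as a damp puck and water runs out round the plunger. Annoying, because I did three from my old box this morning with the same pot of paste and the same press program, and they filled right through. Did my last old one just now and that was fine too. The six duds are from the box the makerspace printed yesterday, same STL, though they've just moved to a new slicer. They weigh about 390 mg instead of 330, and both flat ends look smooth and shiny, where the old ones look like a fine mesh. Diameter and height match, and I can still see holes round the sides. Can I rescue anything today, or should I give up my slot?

Keep your slot, because you can probably rescue these. The new slicer has almost certainly added solid top and bottom layers, which explains the shiny ends and extra 60 mg. The paste is hitting a lid, so the press just squeezes the water out. Your last old scaffold shows that the paste and program are fine.

Try this on one first:

1. Shave a little off one end with a scalpel to check for mesh underneath and see how thick the skin is. It's probably a few layers, under a millimetre.

2. Wet sand both ends on 180 to 240 grit paper laid flat, until the mesh shows right across, then finish with 400 grit if you have it. Go lightly so the plastic doesn't warm up and smear. Both ends need opening so that air and water can escape.

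3. Rinse or briefly sonicate out the debris, blow it dry and check against a light that the channels are open. Record the new height and dry mass.

4. If the press runs to a fixed position, adjust for the lost height or add a spacer. Use fresh paste from the pot, since the pucks have lost water, then cut the scaffold open to confirm it has filled.

If that works, do the rest, including the six duds once washed. Label them as a separate batch, because they'll be shorter and may not be comparable with the originals. Without sandpaper, you can slice the ends off with a razor while holding the scaffold in a vice. I'd only give up the slot if the interior is wrong too, or you need the exact height and can't get reprints in time.

Either way, message the makerspace now and ask for zero top and bottom solid layers, with minimum shell thickness also zero and the other settings matched to the old profile. The old G-code is even better if they still have it. Have them print one and check for mesh ends and about 330 mg before running a boxful.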